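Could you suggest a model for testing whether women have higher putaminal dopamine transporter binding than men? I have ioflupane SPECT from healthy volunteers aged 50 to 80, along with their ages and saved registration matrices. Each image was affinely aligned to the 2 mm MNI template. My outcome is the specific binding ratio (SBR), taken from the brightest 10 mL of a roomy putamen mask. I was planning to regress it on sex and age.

Recalculate your outcome first, because it can produce a sex difference from head size alone. Women have smaller heads on average, and the striatum scales with intracranial volume to a power of only about 0.4. After alignment, their striata therefore tend to be larger, and your 10 mL covers a more selective, brighter fraction.

For each volunteer, obtain DET = |det(A[:3,:3])|, with A mapping native millimeters to template millimeters. Values should center near 1.4 and rise as heads get smaller.

Replace the 10 mL with **10 mL × DET^0.6**, which on your grid is round(1250 × DET^0.6) voxels per side. Make sure the masks leave ample room. SBR is the mean of those brightest voxels divided by reference uptake, minus one.

Plot old and new SBR against DET within each sex, looking for a flatter slope. Then fit your model to the new values.

The exponent comes from whole-striatum MRI in older adults and may undercorrect the putamen. Report a second model including DET before interpreting any remaining sex difference as biological.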